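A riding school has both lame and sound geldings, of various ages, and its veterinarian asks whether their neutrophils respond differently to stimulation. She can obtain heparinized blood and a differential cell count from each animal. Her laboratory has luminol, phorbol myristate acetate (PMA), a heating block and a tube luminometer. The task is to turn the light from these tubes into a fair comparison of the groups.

PMA makes neutrophils produce oxidants, which cause luminol to emit light. Ignoring background, the signal is approximately L(t) = N × r(t), where N is the number of neutrophils and r(t) is output per cell. This output rises to a peak at time p and then declines.

Suppose recording ends at time T. If T is less than p, the largest observed value is simply N × r(T). That value depends on how quickly the response develops as well as how high it eventually goes. Two geldings with identical peaks can therefore appear different, and both areas will be too small. It follows that T must comfortably exceed p.

In several other mammals, p is about 10–15 minutes, so half an hour covers it. In horse whole blood with about 0.9 µM PMA at 37.5 °C, expect 50–60 minutes. Hence T should be at least 90 minutes, and the procedure follows.

1. Because blood changes on standing, begin within 30 minutes of collection.
2. Mix 10 µl of blood with 90 µl of 10⁻⁴ M luminol and 10 µl of 10⁻⁵ M PMA. The final PMA concentration is 10 µM × 10/110, or about 0.9 µM. Substitute buffer for PMA in a control.
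3. Incubate in darkness at 37.5 °C, measuring every 5 minutes through at least minute 90.
4. Because p is only loosely established, verify the downturn in a few geldings first. Increase T if maxima come late, and recheck whenever conditions change.
5. Divide L(t) by the same draw's neutrophil count to remove N.
6. Because successive readings are related, choose in advance a mixed model of whole curves with a random horse intercept and autoregressive errors. Assess age by AIC or BIC.
7. Treat peak and area as overlapping secondary summaries.

A lower curve would show reduced responsiveness, although attributing it to stress remains tentative.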